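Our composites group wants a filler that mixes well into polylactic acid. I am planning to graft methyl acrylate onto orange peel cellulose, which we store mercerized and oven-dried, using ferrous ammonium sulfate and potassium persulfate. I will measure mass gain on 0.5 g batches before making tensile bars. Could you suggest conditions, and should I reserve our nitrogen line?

Give each 0.5 g batch 24 h of slow stirring in 100 mL of room-temperature water before adding any reagent. Dried, mercerized citrus peel cellulose treated this way gains upward of 80% at 55 °C. Without that day, expect around 2%, which would leave your filler almost unmodified.

Heat the same slurry to 40 °C, add your two salts mole for mole, and allow 10–15 min of stirring. The best concentration is not pinned down, so start at a few millimolar each and adjust. Add distilled methyl acrylate dropwise to 0.24 mol/L, then keep the flask at 55 °C for two hours under a condenser in the hood. Rinse the product with water, extract it with acetone in a Soxhlet for 72 h, and weigh it dry.

Keep the water at 100 mL, since both 50 and 125 mL sharply reduce grafting. Resist halving the iron to spare radicals, as that also reduces it. Excluding air offers no advantage with soaked fiber under these conditions, so leave the nitrogen line free and reserve a stirrer for the day before.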